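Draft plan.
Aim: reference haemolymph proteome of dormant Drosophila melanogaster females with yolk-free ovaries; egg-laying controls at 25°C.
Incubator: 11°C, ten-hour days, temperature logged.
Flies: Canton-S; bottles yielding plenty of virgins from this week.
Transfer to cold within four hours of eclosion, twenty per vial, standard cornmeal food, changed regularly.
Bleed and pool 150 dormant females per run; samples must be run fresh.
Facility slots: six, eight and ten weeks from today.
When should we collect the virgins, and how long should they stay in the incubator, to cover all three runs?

With virgins plentiful now, the easy schedule is to chill them all this week and withdraw a batch for each slot. That would mean six, eight and ten weeks at 11°C. What does the cold do over that time, besides arresting the ovaries?

It slows the flies without stopping them. Dormancy in Drosophila melanogaster is shallow, and females can resume yolk deposition after roughly six to eight weeks even under unchanged conditions. The later pools would risk including females whose haemolymph reflects renewed egg production. Ageing and selective survival would also differ between runs. A temperature log would reveal none of this, and the need for fresh samples rules out bleeding early and freezing.

Could the food cause trouble? Cornmeal medium supplies the nutrients for making yolk, but it is compatible with cold-induced arrest, and withholding it would add a starvation signature. Regular changes and twenty flies per vial address drying and crowding. Those brief transfers should cause little warming, while moving females within four hours of eclosion catches them before mating or appreciable yolk uptake. Ten-hour days are suitable too. These steps can stay.

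So the time in the cold should be fixed, and the collection dates should move. Three weeks is long enough to establish dormancy and comfortably short of the period when escape becomes a major concern. This week's bottles will be past their best by then, so their flies are most useful as parents.

Will every female be yolk-free even at three weeks? Probably not, and one pooled sample would hide the exceptions. Chill a surplus, perhaps 250 per run, and inspect ovaries as the flies are bled, keeping haemolymph in small lots on ice and pooling only lots whose donors all lack yolk.

Collect virgins three, five and seven weeks from today, and keep each cohort in the incubator for three weeks, bleeding on the day of its slot. Start fresh bottles at 25°C about eleven days before each collection, and rear the egg-laying controls to the same age for every run.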